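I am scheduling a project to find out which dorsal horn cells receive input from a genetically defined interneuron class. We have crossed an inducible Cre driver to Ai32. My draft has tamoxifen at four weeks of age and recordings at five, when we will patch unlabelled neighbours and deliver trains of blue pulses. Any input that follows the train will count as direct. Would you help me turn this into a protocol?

Photocurrent from an induced Ai32 allele keeps growing for weeks after tamoxifen. After only one week, expect brief flashes to move the membrane by a few millivolts at most, leaving real connections silent. The most valuable change is therefore to induce at postnatal day 14, which gives you three weeks of expression in five-week-old tissue.

That timing comes from a single line, so calibrate yours. Hold labelled cells at −70 mV, apply 500 ms of light, and plot peak current against days since induction. Choose one interval for all groups.

Next, with your mapping light, measure spike probability and jitter from rest at 0.1, 2 and 10 Hz. Even with constitutive expression, Nts-Cre cells in unsliced cord often fail at 2 Hz, while calretinin and parvalbumin cells in differently illuminated slices manage 10 Hz. The reason is untested.

Once spiking is verified, map with ten 5 ms pulses at 0.1 Hz. Drop the train criterion, which could reject direct inputs. Look for short, constant latencies, and seek confirmation in tetrodotoxin plus 4-aminopyridine.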